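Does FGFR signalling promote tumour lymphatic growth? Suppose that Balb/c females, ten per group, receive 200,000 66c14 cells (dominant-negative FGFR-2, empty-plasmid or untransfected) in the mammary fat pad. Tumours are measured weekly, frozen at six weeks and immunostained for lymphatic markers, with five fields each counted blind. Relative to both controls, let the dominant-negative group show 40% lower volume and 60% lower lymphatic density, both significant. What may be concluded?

My first thought is that the tumours differ in size at harvest, and smaller tumours might simply have had less stimulus to recruit lymphatics. How much smaller are they, though? At 60% of control volume, their diameter is about 84% of control, so I am comparing established tumours of broadly similar dimensions. I am also counting vessels per area, which already removes the direct effect of having less tissue. For size alone to explain a 60% fall, density would have to scale almost with the square of volume. That seems implausibly steep, especially as lymphatics tend to concentrate near the margin, which could favour higher density in smaller tumours. Size might contribute, and plotting density against volume would show that, but I doubt it accounts for the result.

Next I wonder where the blockade acts. The construct is in the carcinoma cells, so host lymphatic endothelium retains its own receptors. The effect is therefore most likely indirect, perhaps through reduced secretion of a factor such as VEGF-C. A dominant-negative FGFR-2 can also interfere with other FGFRs, so I would name the pathway rather than that single receptor. Agreement between the two controls makes an effect of the vector itself unlikely.

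I would conclude that FGFR signalling in 66c14 cells promotes both tumour growth and tumour-associated lymphatic growth in this model, with the lymphatic reduction unlikely to be just a consequence of smaller tumours. The mediator, any direct FGF action on lymphatic endothelium and the consequences for metastasis remain untested.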